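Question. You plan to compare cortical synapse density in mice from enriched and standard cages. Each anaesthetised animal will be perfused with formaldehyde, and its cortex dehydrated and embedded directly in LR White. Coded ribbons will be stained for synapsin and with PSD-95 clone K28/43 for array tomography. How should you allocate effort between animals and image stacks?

Model answer. Observer bias is handled by coding the ribbons. Replication, however, helps only if the count is valid, and this count rests on one PSD-95 epitope. When tissue history alters or hides such a site, protein goes unseen. That may explain why K28/43 nearly fails in autopsy cortex, where siblings such as K28/77 work and rescreening is needed.

Such an artefact requires a history or treatment that compromises labelling. These mice are fixed by perfusion, with no postmortem wait, and receive no osmium. K28/43 works in such tissue, so its counts can guide the design.

Estimate variance from a small pilot, and favour more mice, spread over several cages per condition, over many stacks per mouse. Average a few stacks for each animal, account for cage in the analysis, and stain with K28/43 as planned.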